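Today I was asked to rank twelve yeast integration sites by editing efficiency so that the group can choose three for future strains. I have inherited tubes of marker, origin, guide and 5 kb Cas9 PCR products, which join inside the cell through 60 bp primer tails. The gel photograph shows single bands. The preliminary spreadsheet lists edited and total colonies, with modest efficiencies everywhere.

I should re-amplify each purified, diluted fragment with 20-base primers at its very tips before ranking anything. Tailed primers would conceal missing overlaps by rebuilding them. The Cas9 band could look right with incomplete ends, and my ranking would then partly reflect colonies that never acquired Cas9. I'll include a blank and an assembled plasmid. If only the plasmid amplifies, I'll remake that fragment from its original template with another polymerase, even a less accurate one, and retest. The evidence for this is slim, so I'll see whether fresh transformations raise the edited fractions.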